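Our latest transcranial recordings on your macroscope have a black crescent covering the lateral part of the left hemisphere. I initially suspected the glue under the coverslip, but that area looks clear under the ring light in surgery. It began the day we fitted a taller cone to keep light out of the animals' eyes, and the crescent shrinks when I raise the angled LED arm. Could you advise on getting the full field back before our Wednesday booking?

The taller cone is almost certainly casting a shadow. Its rim blocks the angled LED beam, which explains why raising the arm shrinks the crescent. Glue wouldn't respond that way, so leave the window alone.

I'd try these in order:

- Raise the LED and aim it more steeply, as close to the objective as it will go. Check that the cone is centered and seated level.
- If some shadow remains, trim the cone on the side facing the LED, or use one that flares more widely. A second LED opposite the first can also fill it in.
- If neither works by Wednesday, refit the old cone and protect the eyes with a skirt of black foil below the window, clear of the whiskers.

You can test this beforehand without a mouse. Put fluorescent card under a spare head plate at skull height and image it with and without the cone. If a dark edge stays put at every LED angle but disappears without the cone, the opening is also clipping the camera's view and needs widening.

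Once the field is even, check for coverslip glare, remeasure power at the sample and mark the arm position. Mask the crescent in the recordings you already have, since flat-field correction can't recover signal from unlit cortex.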